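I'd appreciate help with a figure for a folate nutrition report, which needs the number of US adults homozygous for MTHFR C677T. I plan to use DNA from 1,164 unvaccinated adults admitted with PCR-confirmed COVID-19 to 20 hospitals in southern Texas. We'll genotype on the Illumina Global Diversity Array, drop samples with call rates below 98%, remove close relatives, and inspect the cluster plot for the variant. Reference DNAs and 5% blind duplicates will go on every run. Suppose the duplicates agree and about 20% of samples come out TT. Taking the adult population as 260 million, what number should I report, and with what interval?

From the DNA molecule's standpoint, little happens that matters. Its base at position 677 was fixed at conception and is unchanged by infection, admission, transport or freezing. Degradation would mainly cause failed calls, and the reference DNAs, duplicates and cluster inspection make substantial miscalling unlikely. The 20% is therefore credible for these patients.

The allele's route into the sample matters more. Hospitalisation could enrich TT if it worsened COVID-19, but doubling its frequency would require roughly a twofold admission risk, which is implausibly large. Ancestry can readily produce that difference. Southern Texas is heavily Hispanic, predominantly Mexican American, and TT frequency is roughly 20% or more in people of Mexican ancestry, against 10–12% in non-Hispanic white and 1–2% in Black Americans. The result is thus about what this region should give, and well above the national frequency.

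Direct scaling gives 52 million, with a 95% binomial interval of about 46–58 million. That interval covers sampling error only, and the ancestry bias is several times its half-width. Reweighting would help only if the cohort adequately represented every major ancestry group, which is doubtful.

The report should not use 52 million, and this cohort cannot supply a valid national interval. It can support 20% TT (95% CI about 18–22%) among these southern Texas inpatients. The national figure should come from representative genotype data, such as NHANES, weighted to current adult demographics, with a survey-based interval. A rough expectation is 10–12%, or 26–31 million adults, which is a plausibility range and not a confidence interval.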